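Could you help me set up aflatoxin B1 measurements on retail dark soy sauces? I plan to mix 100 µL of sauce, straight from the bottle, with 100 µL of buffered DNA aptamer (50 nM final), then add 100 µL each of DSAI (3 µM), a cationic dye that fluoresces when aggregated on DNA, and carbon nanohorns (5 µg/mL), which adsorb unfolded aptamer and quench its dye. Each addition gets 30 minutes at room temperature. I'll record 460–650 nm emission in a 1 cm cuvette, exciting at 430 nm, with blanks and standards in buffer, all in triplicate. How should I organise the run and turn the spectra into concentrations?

Let's start with what the detector needs. Toxin folds the aptamer and keeps it off the nanohorns, so its dye stays bright. We only see that if 430 nm light reaches the middle of the cuvette and the emission gets out.

Our 400 µL mixture is one quarter dark soy sauce, full of melanoidins and often caramel colour, which absorb strongly at both stages. An absorbance of just 1 at each wavelength costs about 90% of the signal. At fourfold dilution, we should expect an absorbance of roughly tens or more at 430 nm, far beyond mathematical correction. Our buffer standards suffer none of this loss.

We also carry in roughly 0.7 M salt, enough to weaken the cationic dye's binding to DNA and alter aptamer adsorption. Removing the colour alone therefore wouldn't make buffer calibration valid.

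Now imagine a toxin-free bottle beside a contaminated one. Both would be almost dark, probably below the buffer blank, so both would return zero or negative concentrations despite a good standard curve. Diluting a thousandfold or so would let light through, but would reduce a few ng/mL of toxin to a few pg/mL, well below what this assay is likely to detect.

So we can't get concentrations from the run as planned, and need cleanup first. We extract with methanol and water, dilute, pass through an aflatoxin immunoaffinity column, wash, elute, dry and redissolve in assay buffer, checking that absorbance is below about 0.1 at 430 nm and across the emission band. We run blanks and standards in similarly cleaned toxin-free sauce, alongside dye-free extracts for background and sauces spiked before extraction for recovery. Then we subtract background, integrate a fixed window around the emission peak, interpolate on that curve, and correct for volume changes and recovery, confirming positives by LC-MS/MS.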